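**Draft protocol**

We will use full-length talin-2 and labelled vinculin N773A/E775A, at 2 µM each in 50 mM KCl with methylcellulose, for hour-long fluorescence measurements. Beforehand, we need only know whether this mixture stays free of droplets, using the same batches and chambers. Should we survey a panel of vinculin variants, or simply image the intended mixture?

**Comments**

The dye might affect condensation, but the real measurements use the same labelled batch, so that won't mislead you.

Disabling one restraint can understate its importance when another remains. Vinculin is such a case: N773A/E775A leaves a second head–tail contact intact, and condensing talin-2 unaided also takes K944Q/R945Q/K1061Q. An empty field therefore can't show that opening vinculin is irrelevant.

You are making no such claim. The remaining contact will probably keep your sample dispersed, and a dispersed sample serves your purpose whatever the reason. Other variants can't change that answer, so take the second option.

1. Prepare the intended mixture in its final buffer.
2. Image it through the hour, at the measurement temperature.
3. If it stays free of droplets, proceed with N773A/E775A.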